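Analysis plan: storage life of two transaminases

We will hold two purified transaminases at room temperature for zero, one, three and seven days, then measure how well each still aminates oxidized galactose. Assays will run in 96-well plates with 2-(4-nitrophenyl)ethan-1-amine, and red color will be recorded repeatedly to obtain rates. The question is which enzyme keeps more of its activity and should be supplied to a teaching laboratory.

Each plate will keep one clear adhesive seal throughout its assay. It will be shaken seal side down at 37 °C and 600 rpm, which transfers the red precipitate to the film as a transparent layer. Wells will not be resuspended and resealed, because losing that layer would flatten the progress curve and could be mistaken for inactivation.

For each measurement, we will set the plate upright, average nine readings per well at 440 nm through the film, and return it to the inverted position.

All wells will contain 200 µL. Pyruvate standards will cover 0.1–1.0 mM, where the response is approximately linear, and will react under the same conditions for 24 hours to completion. After subtracting enzyme-free blanks, we will calculate product as (absorbance − intercept) / slope. Values beyond the standards will be excluded from rate fits. Gelling can make collection incomplete, but these reactions contain no gel-forming polymer.

Residual activity will be the early rate divided by that enzyme's day-zero rate. We will supply the enzyme that retains the larger fraction on day seven.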